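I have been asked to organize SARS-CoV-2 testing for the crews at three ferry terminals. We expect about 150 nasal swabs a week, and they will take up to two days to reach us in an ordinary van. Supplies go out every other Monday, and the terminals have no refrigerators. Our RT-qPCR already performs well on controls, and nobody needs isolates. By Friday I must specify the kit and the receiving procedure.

My instinct is to ship plain medium and keep the proteinase K here. But that gives nasal RNases two days to work, and leaves us uncapping infectious samples to add enzyme. It belongs in the tube before the swab does.

Will it survive a terminal cupboard? Even dilute and unbuffered, it stays active at room temperature for our two-week supply cycle. I will leave out Tris, EDTA, Tween and DTT, since that mixture can shorten its life.

Each tube gets 20 µL of 20 mg/mL stock, made up to 1 mL with nuclease-free water. Within three days of swabbing, we will incubate it, still capped, at 37°C and then 75°C, for half an hour each, and purify the RNA. Infectious handling continues until inactivation is proven in our heater.

The stability evidence is slim and does not cover hot vans. I will check that stored enzyme clears BSA on a gel as well as fresh enzyme does, hold spiked nasal fluid at peak van temperature, and run paired patient swabs before we report anything.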